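When does "no response" only mean "not pushed enough"? Gentle pressure gradients inhibit contractions in short pieces of rat lymph vessel but seldom in long ones. The long pieces can be quite healthy, and probably just experience too little shear from the flow.

Likewise, a centrifuge speed that pellets clusters of alpha CaMKII, a neuronal enzyme, misses most clusters of its beta form, probably because they are smaller or looser. A harder spin reveals them. Both tests were pitched for the easier subject.

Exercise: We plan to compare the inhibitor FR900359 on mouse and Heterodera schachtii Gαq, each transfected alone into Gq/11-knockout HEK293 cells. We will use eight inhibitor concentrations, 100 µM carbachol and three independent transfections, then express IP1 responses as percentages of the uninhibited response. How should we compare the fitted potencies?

Solution: The analysis presumes that one set of conditions lifts both targets above background, though a weaker one may never get there. Mouse Gαq resembles the short vessel and the alpha clusters. The nematode protein may give nothing, so its percentages would be noise divided by noise, easily misread as drug resistance.

Secure the denominator first. Whereas a harder spin is one change, nematode Gαq can need two: RIC-8A and additional M3, each ineffective alone, possibly because folding and coupling both fall short. Supply them together from the start, with 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg vector per 10 cm dish.

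This does not hold in every lab, so check it against single additions and matched Gαq-free controls. Choose the carbachol dose from the resulting curve, and only then fit and compare potencies under matched conditions.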